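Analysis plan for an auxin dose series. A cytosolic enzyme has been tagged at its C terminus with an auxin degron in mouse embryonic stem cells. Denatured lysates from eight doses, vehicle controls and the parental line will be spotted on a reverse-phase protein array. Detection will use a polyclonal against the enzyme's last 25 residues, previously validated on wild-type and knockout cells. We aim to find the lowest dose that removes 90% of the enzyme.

Array analysis will begin only once the antibody has been shown to detect the fusion. Knockout validation establishes specificity for the native enzyme, but extending its tail may eliminate binding, even in denatured material. Spots would then read as background however much enzyme remained. Evidence on how often this occurs is lacking, so we will test our serum directly.

Because spots give no size information, we will first blot parental and tagged lysates, with and without auxin. Replicate membranes will receive the tail serum or an antibody against a distant region. To qualify, an antibody must give a clean band at the enzyme's apparent mass plus the degron's in untreated tagged cells. If the serum qualifies, we will retain it. If only the other antibody does, we will switch. If neither does, we will record expression as unconfirmed and stop.

Depletion at each dose will be 1 − (treated signal / vehicle signal), using tagged-cell spots normalised to total protein. Serial dilutions of untreated tagged lysate will define the linear range, which must extend below one tenth of the vehicle signal.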